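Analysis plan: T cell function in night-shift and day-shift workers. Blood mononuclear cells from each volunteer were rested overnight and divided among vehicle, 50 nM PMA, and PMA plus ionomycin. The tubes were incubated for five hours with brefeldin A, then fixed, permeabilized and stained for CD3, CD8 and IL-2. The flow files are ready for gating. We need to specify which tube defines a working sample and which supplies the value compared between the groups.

PMA plus ionomycin will serve as the positive control and supply the primary outcome.

We considered whether PMA alone should be required to activate nearly every T cell. That expectation belongs to early NF-κB measurements, such as IκBα loss or p65 phosphorylation at 30 minutes, where protein kinase C supplies a sufficient signal. Our endpoint is IL-2 accumulated over five hours. Making IL-2 also requires calcium-dependent NFAT activity, so the conventional combination is appropriate.

We will gate single CD3-positive cells and set the IL-2 boundary on each volunteer's vehicle tube. The outcome will be the percentage positive with both stimulants minus the percentage positive with vehicle. Each volunteer will contribute one value, and we will report the difference between shift groups with its confidence interval.

Samples with no clear IL-2 population after combined stimulation will be reviewed for handling problems by someone blinded to group. Weak staining with PMA alone is expected and will not trigger exclusion.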